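A control that acts like the treatment makes the treatment look weak. In tests of light-activated disinfectant coatings, bare roughened plastic can remove many bacteria from water, probably by adhesion, whereas coated plastic in darkness removes few. Subtracting the bare plastic's loss understates the killing, because the supposed blank has an effect of its own.

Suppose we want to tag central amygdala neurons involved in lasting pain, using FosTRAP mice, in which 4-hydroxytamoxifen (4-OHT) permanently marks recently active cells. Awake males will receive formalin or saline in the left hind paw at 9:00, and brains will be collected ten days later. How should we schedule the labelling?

Here too the baseline is an intervention, and whatever it provokes gets subtracted. Saline corresponds to the bare plastic, since handling and puncture activate this region. Dosing early would inflate control counts and understate formalin's effect. Unlike the plastic, however, the needle affects both groups, so it would also contaminate the tagged population.

Choose the delay for contrast with saline, rather than for the activity marker Fos peaking near one hour. Preliminary evidence shows saline labelling still raised at two hours but near baseline at five, while formalin labelling persists. Start with 50 mg/kg 4-OHT in aqueous vehicle at 14:00, and confirm that saline counts approach those of mice given only 4-OHT.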